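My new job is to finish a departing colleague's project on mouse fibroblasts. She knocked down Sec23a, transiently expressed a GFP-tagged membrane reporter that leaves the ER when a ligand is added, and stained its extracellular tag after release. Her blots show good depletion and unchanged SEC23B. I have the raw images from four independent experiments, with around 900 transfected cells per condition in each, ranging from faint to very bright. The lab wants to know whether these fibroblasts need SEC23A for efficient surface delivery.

My first instinct is to trim the bright cells and compare averages, but SEC23B is still present and may well handle a light load alone. If so, the shortage will appear mainly in cells making the most reporter. Trimming would delete them, and averaging would bury them among the faint majority. I need a separate answer at each load.

I will start by checking the images for detector saturation and finding her antibody titration. Every healthy cell with reporter stays in, even if it has no surface stain. If staining was not limiting, a plateau in surface signal may mark the very range I need.

Next I will subtract background from both channels and divide surface by total for each cell. Before looking at the knockdown, I will call the brightest fifth of each experiment's controls high, divide the rest evenly into low and medium, and apply those intensity limits to both conditions. That cutoff is only a starting choice. I want at least 50 to 100 cells per class, condition and experiment, and I will image more if the high class falls short.

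For each class in each experiment, R is the knockdown median over the control median, and percentage inhibition is 100 × (1 − R). High is my main comparison, but all three go in the report. I will test the four log R values against zero, then the four values of log R(high) − log R(low) to see whether load matters.

With VSVG in HeLa I would expect roughly 10% inhibition at modest loads and 30% at high loads. That guide is thinly supported and may not transfer to fibroblasts, so I will plot transport against expression, move the cutoff, and verify that expression matches within classes. If nothing separates, depleting both paralogs will show whether the assay can detect a block. Even a clear defect in bright cells would leave compensation unproven and endogenous cargo untested.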